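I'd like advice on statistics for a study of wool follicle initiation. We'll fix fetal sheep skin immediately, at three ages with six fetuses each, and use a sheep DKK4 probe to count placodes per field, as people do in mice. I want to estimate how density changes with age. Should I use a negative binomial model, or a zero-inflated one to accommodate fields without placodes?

Either model will be fed counts that depend on a mouse marker meaning the same thing in another animal. Expression of a single gene can diverge while the anatomy stays familiar. When that happens, a zero may mean either that nothing is there or that something is there unlabelled, and the counts alone can't distinguish them.

If sheep placodes express little DKK4, you will underestimate density and may place initiation too late. I don't know that they do, but there is a precedent. In uncultured human fetal skin, DKK4 stays at background in situ, although placodes express other WNT targets and RT-PCR can detect the transcript. That difference is unexplained, so sheep need their own check.

Before choosing a model, run a pilot that will make sense even if DKK4 is negative. At each age, find placodes by morphology and sheep EDAR or SHH probes, then ask what fraction show DKK4. Include embryonic mouse skin with its own probe. Also culture fresh sheep skin on filters for about 20 hours with 250 ng/mL WNT3A and 500 ng/mL RSPO2, plus a vehicle control. This induces DKK4 in human skin, and should validate your probe if sheep respond similarly. If stimulated pieces stain but native placodes don't, report DKK4 as below detection and fit your model to the EDAR or SHH counts.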